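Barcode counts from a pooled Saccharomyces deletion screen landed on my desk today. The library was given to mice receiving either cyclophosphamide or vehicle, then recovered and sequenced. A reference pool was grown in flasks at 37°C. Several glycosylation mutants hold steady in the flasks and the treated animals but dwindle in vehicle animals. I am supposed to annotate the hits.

I can't label these immune-sensitive yet, because heat-sensitive strains could give identical counts. The flasks never reached the nearly 38°C of an active mouse, and the drug can cool animals by roughly a degree. Sharing a host doesn't cancel that selective benefit.

I'll regrow the pool at 36, 37, 38 and 39°C, compare each hit's growth with wild type, and request day and night core readings from both groups. Hits that falter only at untreated temperatures need retesting in treated mice warmed to control levels, since cooling remains a sparsely tested explanation.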